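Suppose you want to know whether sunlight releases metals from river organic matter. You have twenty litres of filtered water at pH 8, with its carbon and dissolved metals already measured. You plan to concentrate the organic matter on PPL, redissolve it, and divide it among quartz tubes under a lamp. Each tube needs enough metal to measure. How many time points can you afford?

That is settled before the lamp goes on. You might load the water untouched to preserve its complexes, but charged ligands mostly slip through, metals and all. Lower it to pH 2 with clean HCl first. Some complexes break, but you catch about fourfold more organic matter, and so roughly twice the copper, four times the cobalt and tens of times the chromium. Then divide your measured yield by what each time point needs. Keep a natural-pH extract for comparison, since acid can alter binding. And remember that by mid-estuary, the copper and nickel bonus is gone.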